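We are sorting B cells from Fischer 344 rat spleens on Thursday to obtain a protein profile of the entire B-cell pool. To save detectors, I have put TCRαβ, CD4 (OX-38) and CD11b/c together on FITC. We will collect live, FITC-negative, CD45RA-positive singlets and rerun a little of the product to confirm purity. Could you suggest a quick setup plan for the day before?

The OX-38 in your FITC mixture matters because these are rats. In contrast to mice, they carry CD4 on most marginal zone B cells, with almost half reaching T-cell brightness. Your gate would probably reject half or more of that subset and collect follicular cells normally.

Omit OX-38, since TCRαβ already covers helper T cells. On Wednesday, check the predicted loss by staining whole splenocytes with and without it, adding HIS57 in another color. Confirm that the CD45RA-positive, HIS57-bright cells stay FITC-negative with the revised mixture, and use that mixture on Thursday.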